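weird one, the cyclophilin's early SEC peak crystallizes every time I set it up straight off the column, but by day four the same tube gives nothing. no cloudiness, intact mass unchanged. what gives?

My bet is that the early peak is an oligomer, probably a dimer, that slowly relaxes to monomer once isolated. Your crystals need that form, and by day four there's too little of it or too much monomer interfering. Denaturing intact mass wouldn't notice, since the chain is unchanged, and the tube would stay clear.

The quickest test is to rerun the aged sample on the same column and compare it with a reinjection of fresh peak at the same concentration. Run both on a gel with and without reductant too.

- If material has moved to the later peak, it's dissociating. Exchange over days would fit a domain-swapped dimer, though it doesn't prove one. Concentrate promptly and keep it cold, since dilution favours monomer and warmth usually speeds exchange, but expect it to continue even at 4 °C.
- If it has moved toward the void or recovery has dropped, you have soluble aggregates, which needn't look cloudy. Store it more dilute, try 5% glycerol or more salt, and repeat SEC just before setup.
- If new bands appear only without reductant, cysteines are oxidizing. An internal disulfide costs just 2 Da, and reduction before MS would hide any disulfide. Use 0.5 to 1 mM TCEP, unless the fresh, crystallizable species is itself disulfide linked.
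- If nothing has changed, try DLS for traces of aggregate, then seed day-four drops from your existing crystals. Growth would mean you've mainly lost nucleation.

For the next prep, keep the early peak separate, cut it narrowly and set all the trays you can that day. Flash-freeze the rest immediately in 20 to 50 µL aliquots, and test one thawed aliquot by SEC and in your known condition. If freezing fails, run small SEC batches on setup days.

Keep the late peak and the old tube too, since both can supply fresh early peak if the forms interconvert. Hold the late peak at several mg/mL at 4 °C for a few days and check a little by SEC daily to see whether the early form builds up. Separate again when it levels off, or sooner if aggregates appear, and set trays straight away.

Once you have a structure, check the density at any hinge loops, because a swapped dimer is easily built as two ordinary monomers.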